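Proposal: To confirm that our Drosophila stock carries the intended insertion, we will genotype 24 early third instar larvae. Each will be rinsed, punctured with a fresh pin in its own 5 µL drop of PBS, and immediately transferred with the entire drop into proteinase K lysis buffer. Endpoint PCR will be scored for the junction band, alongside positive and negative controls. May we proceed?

Review: I considered the puncture, because piercing anything under internal pressure can force its contents out. Larvae of this age regularly lose gut and fat body through a wound made in PBS. When they must live on with intact organs, that is a reason to puncture under mineral oil and keep them there on ice for ten minutes.

For extrusion to change your answer, however, you would need either a living animal or tissue that gets left behind. You lyse each larva at once, together with its drop. Organs may well come out, but they reach the same tube carrying the same genome. Please proceed in PBS as written.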